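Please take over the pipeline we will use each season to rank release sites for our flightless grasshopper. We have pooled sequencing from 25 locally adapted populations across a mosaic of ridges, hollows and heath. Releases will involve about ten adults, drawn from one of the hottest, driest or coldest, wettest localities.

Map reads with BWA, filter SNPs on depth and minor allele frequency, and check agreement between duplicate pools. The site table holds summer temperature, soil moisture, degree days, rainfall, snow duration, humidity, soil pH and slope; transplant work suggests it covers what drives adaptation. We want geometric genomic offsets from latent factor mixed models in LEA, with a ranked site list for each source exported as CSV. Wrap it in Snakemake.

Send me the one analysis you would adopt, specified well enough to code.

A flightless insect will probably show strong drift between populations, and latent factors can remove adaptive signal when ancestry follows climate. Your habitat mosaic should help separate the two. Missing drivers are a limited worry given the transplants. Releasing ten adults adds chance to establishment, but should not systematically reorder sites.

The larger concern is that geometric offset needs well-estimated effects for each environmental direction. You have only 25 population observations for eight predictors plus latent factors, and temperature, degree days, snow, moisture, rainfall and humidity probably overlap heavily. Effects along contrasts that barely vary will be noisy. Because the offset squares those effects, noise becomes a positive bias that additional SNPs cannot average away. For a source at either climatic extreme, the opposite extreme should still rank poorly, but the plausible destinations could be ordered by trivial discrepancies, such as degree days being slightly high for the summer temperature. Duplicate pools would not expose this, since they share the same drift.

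Can you avoid estimating those contrasts without losing a driver? Truncated principal components may discard causal information. One model per variable retains everything, at the price of counting shared effects more than once. Theory does not settle that trade. What simulation experiments suggest is that, with few populations, patchy habitat and the drivers in the table, double-counting tends to harm rankings less than joint-fit noise does. That is not yet validated in the field, but it matches your set-up, so I would adopt separate fits.

First, have Snakemake map with BWA, filter SNPs and merge concordant duplicates into Y, with 25 rows and L SNPs, without selecting outliers. Second, standardize the eight variables into X, save the scaling for candidate sites, and fix K from the genetic scree plot. Third, run `lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B` for each variable and bind the eight vectors as columns of B. Fourth, for each scaled difference d between source and site, calculate `mean((B %*% d)^2)`. Do not sum eight single-variable offsets, which loses the cross-terms. Finally, export one CSV per source, smallest offset first, with each site's range of ranks when populations are left out in turn to reveal fragile choices.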